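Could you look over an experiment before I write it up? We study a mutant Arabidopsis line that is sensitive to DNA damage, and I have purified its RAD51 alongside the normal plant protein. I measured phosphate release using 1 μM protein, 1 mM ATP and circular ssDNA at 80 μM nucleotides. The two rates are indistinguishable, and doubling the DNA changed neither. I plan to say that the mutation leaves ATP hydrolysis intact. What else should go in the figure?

The figure needs rates at much lower DNA before it can support that claim. You have tested 80 and 160 nucleotides per protomer. Human RAD51 is fastest near 3 and slows beyond its optimum, enough that wild type can match a variant with little more than half its peak turnover. Two flat points at high ratios cannot show that you reached the maximum.

The plant protein may simply plateau, so check it directly:

1. Keep 1 μM protein and 1 mM ATP, and assay both proteins with 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides.
2. Plot absolute rates. If the mutant peaks lower at the same ratio and extra DNA cannot rescue it, weak binding is an unlikely explanation. If it peaks later, recheck concentrations, measure binding independently and show the full curves.
3. At a shared optimum, vary ATP from 5 μM to 1 mM in triplicate, and fit kcat and Km.

Call hydrolysis intact only if both constants match with wild type near its own maximum.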